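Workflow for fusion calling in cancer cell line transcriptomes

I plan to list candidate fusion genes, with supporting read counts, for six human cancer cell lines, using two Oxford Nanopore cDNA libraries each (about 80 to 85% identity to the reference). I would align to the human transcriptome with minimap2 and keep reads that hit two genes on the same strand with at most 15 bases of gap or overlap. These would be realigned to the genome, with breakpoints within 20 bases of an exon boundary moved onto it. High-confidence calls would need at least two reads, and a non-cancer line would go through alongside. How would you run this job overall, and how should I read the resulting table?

I'll start with what a true fusion read has to survive. At 80 to 85% identity, there is an error every five to seven bases. Minimap2 can usually place a long segment despite that, but a short stretch of one partner may lack enough seeds to align. Even when both partners align, errors near the junction can trim or shift the alignment ends beyond the 15-base allowance. Moving breakpoints onto exon boundaries cannot rescue those reads, because they have already been discarded.

How much would that matter? I would expect a substantial loss at this accuracy, although its size needs measuring. For illustration, if half the junction reads survive, a fusion with twenty is almost always called, but one with three reaches the two-read threshold only half the time. That is enough to change both the counts and the list. The non-cancer line cannot reveal this, since it only shows background calls.

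I also wonder about chimeras made during library preparation. These are mostly single reads with breakpoints inside exons, so requiring two reads at exon boundaries should remove most of them. Read-through transcripts from neighbouring genes can pass, and I would flag those separately.

I would run the workflow as a candidate screen, after rebasecalling if possible and splitting reads at internal adapters. I would pool each line's libraries while retaining their separate counts, and keep single-read calls in a lower tier. To measure recovery, I would pass simulated fusion reads with matching lengths and errors through it and try a wider gap allowance. Then I would realign all reads to the candidate junction sequences to recover lost support. I would read the table as an incomplete list whose counts are lower bounds: well-supported calls are probably real, but weakly expressed fusions will often be missed or downgraded, and absence does not show that a line lacks a fusion. Important calls deserve RT-PCR across the junction.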